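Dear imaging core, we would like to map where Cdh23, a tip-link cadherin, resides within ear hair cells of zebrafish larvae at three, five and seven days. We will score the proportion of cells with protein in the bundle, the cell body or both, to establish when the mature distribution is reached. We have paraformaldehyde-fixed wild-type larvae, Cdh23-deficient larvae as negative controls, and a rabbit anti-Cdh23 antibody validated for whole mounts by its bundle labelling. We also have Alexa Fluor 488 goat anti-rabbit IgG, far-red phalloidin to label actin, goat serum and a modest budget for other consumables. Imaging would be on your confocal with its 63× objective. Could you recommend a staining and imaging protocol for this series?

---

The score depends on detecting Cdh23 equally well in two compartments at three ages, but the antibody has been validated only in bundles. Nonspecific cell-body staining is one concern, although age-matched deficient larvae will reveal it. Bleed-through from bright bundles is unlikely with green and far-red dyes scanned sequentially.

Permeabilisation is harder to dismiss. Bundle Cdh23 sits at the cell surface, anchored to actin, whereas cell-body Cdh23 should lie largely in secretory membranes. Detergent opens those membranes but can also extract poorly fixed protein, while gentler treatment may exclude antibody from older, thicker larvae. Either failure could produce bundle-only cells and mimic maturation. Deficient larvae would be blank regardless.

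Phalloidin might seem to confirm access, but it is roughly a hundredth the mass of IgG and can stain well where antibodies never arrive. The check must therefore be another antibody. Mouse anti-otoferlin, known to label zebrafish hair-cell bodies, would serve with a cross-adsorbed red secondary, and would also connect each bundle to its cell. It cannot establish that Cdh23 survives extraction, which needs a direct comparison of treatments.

Even perfect access and retention would leave a problem of sensitivity, however. Bundle Cdh23 is concentrated in tiny spots, whereas protein in transit is spread through a far larger volume. A conjugated secondary adds only a few fluorophores per target, so it could label bundles and leave occupied cell bodies blank at every age. An abundant marker would stain well regardless. Amplification is therefore the better use of the budget, with the validated permeabilisation kept constant.

Quench endogenous peroxidase, block in 5% goat serum and apply anti-Cdh23 overnight at 4 °C. Wash thoroughly, incubate overnight with biotinylated anti-rabbit, and wash again. Apply avidin-biotin-peroxidase complex, wash, develop with green tyramide and counterstain with phalloidin.

Pilot this beside the Alexa 488 secondary at three and seven days, including deficient larvae because background is amplified too. Choose the development time that best separates the genotypes. Specific cell-body signal would show that antibody enters and that a pool survives extraction. If older bodies remain blank, use the otoferlin stain before interpreting them.

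Then develop all ages identically and collect sequential 63× stacks through whole cells in the same sensory patch. Score presence in each compartment per larva from the amplified series, without treating brightness as proportional to protein.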